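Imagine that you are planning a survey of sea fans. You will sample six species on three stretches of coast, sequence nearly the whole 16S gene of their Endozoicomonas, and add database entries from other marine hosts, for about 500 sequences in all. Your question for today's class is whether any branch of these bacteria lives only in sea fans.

Most people would read the answer off one tree, but another method would redraw most of it. At this scale, likelihood, parsimony and Bayesian trees differ pairwise on roughly two-thirds of their splits, even using one 16S copy type. Yet several host-specific clades persist. These bacteria can carry divergent copies, so keep the dominant type, a precaution of unproven benefit. Build all three trees from one alignment and take their strict consensus, the clades they all share. Call a survivor specific if it holds only sea fan sequences, from several species and sites. Call collapsed groups unresolved.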